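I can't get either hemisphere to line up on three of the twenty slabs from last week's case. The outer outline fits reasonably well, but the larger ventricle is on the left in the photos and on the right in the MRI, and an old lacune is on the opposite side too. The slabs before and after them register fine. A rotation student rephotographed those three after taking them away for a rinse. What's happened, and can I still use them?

Those three slabs were almost certainly put back with the other face up after rinsing. That swaps left and right, and the brain is symmetric enough for the outline to fit anyway. You can still use them, but a turned slab also shows a surface one slab thickness away from the intended one, so mirroring alone won't fully correct it.

The less likely cause is that the camera or export software mirrored the images. Look at the ruler or label: backward lettering means a mirrored file, while normal lettering with reversed anatomy means a turned slab. To confirm, mirror a copy and scroll through the MRI to see whether it matches at the expected level or one slab away.

The fix depends on what you have:

- If the photos from before the rinse survive and are clear enough, use those.
- If the slabs are still intact, rephotograph them with the usual face up, checking the side against the lacune and larger ventricle.
- If you only have photos of the wrong face, mirror copies horizontally and move the starting plane by one slab thickness. Move it posteriorly if you normally photograph the anterior face, and anteriorly otherwise. Where a correctly photographed neighbor shares that cut, the two images should look nearly identical.
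- If only the files were mirrored, flip them back and keep the original positions.

Rerun the registration from scratch, since the old transforms were fitted to the wrong sides, and check that the ventricles, lacune and sulci now all agree. If your pipeline assumes evenly spaced faces, register any wrong-face photos separately.

Also find out whether any blocks were taken from these slabs after the rinse, because their left and right labels may be swapped. Matching each block to its hole in the slab should settle that. For future cases, a stripe of tissue ink along one hemisphere before slicing makes a turned slab obvious.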